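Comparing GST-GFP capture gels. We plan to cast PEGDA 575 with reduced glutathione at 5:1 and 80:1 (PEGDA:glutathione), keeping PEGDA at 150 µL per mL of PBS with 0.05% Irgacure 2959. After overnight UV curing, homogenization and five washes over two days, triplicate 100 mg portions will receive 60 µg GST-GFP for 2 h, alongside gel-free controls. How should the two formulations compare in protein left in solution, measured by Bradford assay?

Let's start with what ordinary glutathione resin relies on: porous agarose that lets protein reach a ligand attached through its sulfur. We keep that attachment chemistry, because the thiol adds to acrylate. Our PEGDA is roughly 0.3 M, giving about 60 mM glutathione at 5:1 and 4 mM at 80:1 before incorporation losses. Either vastly exceeds our roughly 1 nmol of protein, provided the protein can reach it.

Access is our first concern. Short PEGDA chains form a mesh of a few nanometres at most, while GST-GFP is a dimer of about 110 kDa. We should expect binding mainly on fragment surfaces and in any larger pores formed during curing. As a rough estimate, 100 mg of 50 µm fragments offers 100 cm², enough for a few tens of micrograms, although coarser pieces would hold less. Would both surfaces simply saturate? If the outer 2 nm is accessible, we get a few ligands per protein footprint at 5:1, but well under one at 80:1. Extra thiol also loosens the network. Restricted access therefore limits total capture while still favouring 5:1.

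Could nonspecific sticking or trapping mimic this? It would need to remove many micrograms, preferentially at 5:1. Hydrated PEG resists adsorption, and we add protein after curing, so it cannot be polymerised in. The two days of washing should also clear free glutathione that would compete for binding.

We should expect the 5:1 gel to leave less protein in solution, with 80:1 closer to the gel-free control. The difference need not be sixteenfold, and depletion may well be partial. We should spin out the fines before the Bradford assay, and elution with about 10 mM glutathione at pH 8 would confirm affinity capture.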